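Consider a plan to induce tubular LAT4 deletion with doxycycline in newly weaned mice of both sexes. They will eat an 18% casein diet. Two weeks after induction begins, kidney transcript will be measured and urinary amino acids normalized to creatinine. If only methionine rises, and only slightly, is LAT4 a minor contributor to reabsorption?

The inference treats a disabled component as a missing one. Where a system has reserve, a remnant can support much of the normal output. An overexpressed adrenaline receptor with an "uncoupling" mutation, for example, still signals substantially, probably because abundance and amplification compensate.

Here the remnant is LAT4 made before deletion, and the reserve is the tubule's spare transport capacity. Both shrink urinary losses, so an important transporter would look minor.

LAT4 protein outlasts its transcript by weeks, particularly in cortex, and inducing at weaning helps little. Use adults, give doxycycline on days 0–10 and 28–30, and sample at five weeks. Blot cortex separately, looking for about 90% depletion, and judge the transporter's contribution with a group fed 40% casein for the final week.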